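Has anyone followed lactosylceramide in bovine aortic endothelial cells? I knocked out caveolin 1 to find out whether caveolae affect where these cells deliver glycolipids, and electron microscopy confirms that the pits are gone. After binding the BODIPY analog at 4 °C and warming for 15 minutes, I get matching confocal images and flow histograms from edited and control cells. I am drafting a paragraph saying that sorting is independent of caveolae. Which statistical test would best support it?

No statistical test will get that conclusion from this exposure. Mouse fibroblasts without caveolae also look normal at 15 minutes, probably because faster routes swamp the slow caveolar one. Their lipid collects in lysosomes after sustained loading, which extending your chase would not provide.

Start with 3 hours at 37 °C in the continuous presence of 5 µM albumin-bound probe. Follow with a wash and a 1-hour probe-free chase, including 20 nM LysoTracker Deep Red for the last stretch. In live images, divide LysoTracker-masked BODIPY by whole-cell BODIPY after background subtraction, and compare with images in which one channel is offset beyond a spot's width. Use flow for total retention. Missorting should raise both readings, while your short protocol, run alongside, should still match.

Reports from different groups conflict, and fibroblast conditions may not transfer to cow endothelium. Check by running a concentration series at fixed time and a time series at fixed concentration, since nobody has established the minimum exposure. If the lines separate, see whether restoring caveolin 1 closes the gap.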